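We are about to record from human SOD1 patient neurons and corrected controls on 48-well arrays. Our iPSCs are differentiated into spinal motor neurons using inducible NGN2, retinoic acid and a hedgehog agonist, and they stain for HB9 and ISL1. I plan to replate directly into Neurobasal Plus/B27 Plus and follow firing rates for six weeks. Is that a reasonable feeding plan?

Yes, use Plus from the day you replate. Early exposure is a concern when the goal is forebrain neurons, because it nudges newly induced NGN2 cells toward posterior identity. Those cultures need a week in standard Neurobasal with retinoid-free B27 first. You are making spinal motor neurons, whose intended fate is already posterior, so that delay is unnecessary.

Keep your differentiation as it is, renew half the medium every four to five days, and feed and record both genotypes on the same schedule. Continue your routine HB9 and ISL1 staining for each batch.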